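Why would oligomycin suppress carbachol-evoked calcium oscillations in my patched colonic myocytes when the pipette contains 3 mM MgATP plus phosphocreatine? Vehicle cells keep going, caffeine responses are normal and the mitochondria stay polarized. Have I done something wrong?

Probably not. Normal caffeine responses suggest a full store, so my best bet is weakened IP3 signalling.

With ATP supplied, the first candidate is reactive oxygen species (ROS). Blocking ATP synthase backs up the respiratory chain, favouring ROS that can suppress oscillations. This varies between preparations, so compare oligomycin and vehicle with and without 10 µM MitoTEMPO, looking for rescue. Measure total ROS too, since superoxide probes can miss the rise.

Second is local ATP depletion. Pipette ATP may not replace mitochondrial supply everywhere, and both PIP2 resynthesis and IP3 receptor sensitivity depend on it. Keep access resistance below about 15 megohms, dialyse for ten minutes, and try fresh 5 mM MgATP, 10 mM phosphocreatine, 0.3 mM GTP and 50 U/mL creatine kinase. Rescue would support this explanation.

Next is an off-target effect, since micromolar oligomycin can inhibit store-operated entry and the sodium pump. A single caffeine response can miss slow refilling, so compare paired pulses a minute apart, and titrate oligomycin down to 0.1 to 1 µM.

Finally, oligomycin often hyperpolarizes mitochondria, which could alter calcium feedback on IP3 receptors. Look for a rise using non-quenching TMRM, around 10 to 20 nM.

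To locate the problem, photorelease a submaximal dose of caged IP3 before and after oligomycin. A preserved response points towards IP3 production or calcium feedback and still fits ROS, while a smaller one points to the receptor or its surroundings. Without uncaging, see whether more carbachol restores oscillations, suggesting a shifted threshold.

If it remains unclear, repeat in perforated patch with time-matched vehicle controls. Use a fresh dish each time, because oligomycin barely washes out.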